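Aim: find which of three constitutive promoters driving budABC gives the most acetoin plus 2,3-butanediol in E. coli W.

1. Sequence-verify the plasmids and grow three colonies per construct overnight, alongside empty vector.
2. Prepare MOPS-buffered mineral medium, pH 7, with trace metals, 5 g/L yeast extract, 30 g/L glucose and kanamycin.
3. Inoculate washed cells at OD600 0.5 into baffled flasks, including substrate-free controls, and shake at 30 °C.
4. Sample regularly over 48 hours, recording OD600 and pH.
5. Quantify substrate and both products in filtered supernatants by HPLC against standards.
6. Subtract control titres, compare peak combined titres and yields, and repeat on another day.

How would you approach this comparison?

The comparison depends on whether the HPLC peaks assigned to acetoin and butanediol really represent those products. Refractive index detection, the usual choice, responds to almost any solute, so MOPS, yeast extract components and native fermentation products could all contribute. However, the empty-vector cultures show what this medium and host give without the pathway. Their by-products will not exactly match those of the producers, but the main acids and ethanol normally separate from the targets on a suitable column, and minor overlaps should matter little at gram-per-litre titres.

Acetoin and the butanediol stereoisomers can elute close together, and their proportions shift with oxygen supply and glucose depletion. That would matter more if butanediol alone were being ranked. Here the products are summed and have broadly similar refractive responses, so neither interconversion nor modest overlap is likely to reorder the promoters.

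Yeast extract could supply product carbon and inflate the apparent yield on glucose. The substrate-free flasks estimate that contribution, which should be small beside a theoretical ceiling of roughly 15 g/L from the glucose. Acid production could also exceed the buffer's capacity, but pH is recorded, and diverting pyruvate from acids into neutral products is part of what a good construct should do.

Finally, products may be consumed or slowly lost after glucose runs out, which would penalise a fast strain at a single endpoint. Regular sampling and comparison of peak titres address this, while residual glucose will reveal any slow culture that has not finished. Both products boil well above water, so evaporation at 30 °C is unlikely to decide the ranking.

None of these risks appears large enough to justify a change, and the comparison should go ahead as planned. It is very likely to identify the best promoter under these flask conditions, provided the three differ meaningfully.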